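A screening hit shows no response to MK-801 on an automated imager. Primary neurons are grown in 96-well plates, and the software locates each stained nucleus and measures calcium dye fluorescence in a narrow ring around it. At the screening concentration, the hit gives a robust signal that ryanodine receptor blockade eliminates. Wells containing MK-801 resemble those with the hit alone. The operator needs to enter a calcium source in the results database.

Most operators would try fresh MK-801, then enter "stores only." However, perinuclear rings sample store-rich somata and can miss NMDA receptor influx even when the antagonist works.

Change the segmentation to report neurites, somata and total cellular area separately, and verify each with NMDA. Rerun a dilution series with either blocker, both and neither, dividing each background-corrected change by its baseline. Neurites are the likely but unproven entry site, so confirm negatives by ten-minute ⁴⁵Ca uptake against vehicle and blocker-only wells. Record NMDA receptor involvement if MK-801 inhibits evoked uptake, and leave it unresolved until tested.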